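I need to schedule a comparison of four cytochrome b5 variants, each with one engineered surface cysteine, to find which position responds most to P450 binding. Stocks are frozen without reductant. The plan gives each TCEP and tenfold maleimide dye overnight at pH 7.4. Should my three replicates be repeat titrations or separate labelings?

Either way, every replicate passes through one long reaction that I'm assuming has one product. If a preparation creates extra forms, repeating it recreates them. PCR does something comparable by a different mechanism: long and short strands pair into hybrids, whose bands can be mistaken for new splice variants.

My extra forms would be proteins with dye on lysines, which still give binding signals. I could get tight error bars on a ranking that says little about the four positions.

So I'll use separate labelings, but schedule validation first. These cysteines can form disulfide dimers that resist TCEP, and variants differ. Day one goes to nonreducing gels of each, untreated and after 10 mM DTT for 30 minutes, adjusting until I see essentially only monomer. Each labeling then needs one unbroken session for reduction, thorough desalting and two hours with fivefold dye. I'll book the titrations after peptide mapping confirms that each variant carries dye only on its cysteine.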